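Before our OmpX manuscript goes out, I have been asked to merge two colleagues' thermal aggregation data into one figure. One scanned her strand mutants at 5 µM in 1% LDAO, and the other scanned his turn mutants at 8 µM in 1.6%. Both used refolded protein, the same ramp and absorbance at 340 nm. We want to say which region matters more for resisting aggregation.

I cannot pool these yet, despite their equal ratios. His recipe could give higher midpoints on its own, because the benefit of more LDAO can exceed the cost of more protein, however numerous the micelles already are.

The evidence for this is narrow, so I will check with wild type, covering 1.6–8 µM at 1.6% LDAO, then 2–16 µM with LDAO scaled from 0.4% to 3.2%. I need both plots, since one may descend while the other ascends. For the figure, I will rescan his mutants at her concentrations and ramp.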